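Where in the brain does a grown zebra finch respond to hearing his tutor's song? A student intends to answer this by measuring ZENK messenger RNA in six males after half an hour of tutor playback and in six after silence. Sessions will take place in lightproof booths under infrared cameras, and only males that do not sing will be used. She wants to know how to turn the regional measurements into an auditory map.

Begin with the two routes from loudspeaker to gene. Song activates auditory neurons, and it also provokes hopping, even without light. Hopping independently induces ZENK in roughly a tenth of the cerebrum, including tissue beside the song nuclei.

Let m be the movement count and P be 1 for playback or 0 for silence. Since expression can saturate, a working model is

log(expression) = a + b × log(1 + m) + c × P.

The group difference is then c plus b times the difference in mean log(1 + m). A region with no auditory response can thus appear on her map. Holding m near zero in both groups isolates c, and also removes the movement noise that stimulates restless controls. The procedure follows from this.

First, requiring stillness costs birds. If a fraction p stays awake, silent and still, N birds yield Np, so N = n/p. Six listeners may take twelve or more. That rate is poorly established, so she should pilot her stimulus.

Second, m must be measured. She should have hops, steps and wing movements counted blind, including the preceding hour because earlier induction lingers.

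Third, m must govern inclusion. Lacking a validated threshold, she should derive one from resting controls before seeing sections, apply it to both groups, and report exclusions, as calm birds may be less responsive.

Fourth, neighboring tissues have different values of b and c, so song nuclei, auditory borders and movement areas need separate measurements in serial sections.

Fifth, estimating b requires movers, preferably including some without playback. She should process them separately, plot expression against m, and trust the fitted separation only if the groups overlap in movement.

Finally, low m predicts little induction in cerebellar lobule VI and the anterior striatum. Signal there calls for rewatching the video.

Her map consists of regions where still listeners exceed still controls, including any that also respond to movement. Induction exclusive to movers could reflect motor commands or bodily feedback.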